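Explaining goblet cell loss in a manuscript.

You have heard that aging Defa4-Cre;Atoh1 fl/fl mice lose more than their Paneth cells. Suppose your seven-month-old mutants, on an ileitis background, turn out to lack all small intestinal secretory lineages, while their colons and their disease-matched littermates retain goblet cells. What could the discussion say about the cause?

State the pattern firmly: in this cross, loss spreads with age to all small intestinal secretory cells and spares colonic specification. You can also state that these lineages all require Atoh1. Why the loss spreads is uncertain. Occasional recombination in stem cells might create mutant crypts that accumulate, or chronic inflammation might contribute, and your stains would not distinguish the two. Offer both as possibilities, show endpoint lineage counts for each region, and describe your findings as consequences of small intestinal secretory cell loss.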